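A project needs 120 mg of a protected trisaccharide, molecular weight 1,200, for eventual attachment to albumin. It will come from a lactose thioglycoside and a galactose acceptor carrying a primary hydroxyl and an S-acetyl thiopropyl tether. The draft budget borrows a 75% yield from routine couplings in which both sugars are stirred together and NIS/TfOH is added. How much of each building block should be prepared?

A coupling yield reflects everything the promoter can react with when it enters the flask. Here that probably includes the tether's thioester, so the borrowed 75% does not apply, and premixing might deliver almost nothing.

It follows that the promoter should be gone before the tether arrives. One equivalent of donor consumes one of p-TolSCl. Therefore, treat the donor by itself with AgOTf (3 equivalents) and p-TolSCl (1.0) in dry dichloromethane with sieves at −78 °C. Verify its consumption by TLC, add acceptor (0.9), warm to −20 °C over an hour, and quench with diisopropylethylamine. This order can recover yields near 70%, whereas the same reagents can fail with premixed partners.

Only now can the budget be derived. Product mass equals acceptor moles times fractional yield times product molecular weight, so:

Acceptor required = target mass / (molecular weight × yield).

A cautious 50% gives 120 / (1,200 × 0.50) = 0.20 mmol of acceptor, and 0.20 / 0.9 = 0.22 mmol of donor. Because the mechanism is unproven and substrate coverage is slim, substitute your own isolated pilot yield before committing material.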